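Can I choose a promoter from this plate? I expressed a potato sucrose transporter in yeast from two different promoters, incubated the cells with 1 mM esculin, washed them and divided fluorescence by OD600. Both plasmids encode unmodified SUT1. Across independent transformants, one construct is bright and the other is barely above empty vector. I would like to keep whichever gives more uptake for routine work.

Readings like these arise as transporters accumulate esculin in cells, at a rate set by their number, speed and occupancy. With low-affinity SUT4 proteins, 1 mM can leave a working transporter at background, which calls for trying 8 mM at pH 5 and confirming by sucrose competition. Both your plasmids encode the same high-affinity SUT1, however, so 1 mM is suitable. Subtract the empty-vector value as usual and keep the brighter construct. Experience with this assay varies among labs, so check that your ranking holds on your next routine plate.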